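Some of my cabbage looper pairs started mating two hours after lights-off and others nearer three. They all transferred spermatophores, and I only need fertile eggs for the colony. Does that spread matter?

No, that spread doesn't matter. Cabbage loopers mate over several hours of the dark period, and an hour's difference between pairs is ordinary variation in when females call and males respond. All of yours transferred spermatophores, so carry on as you are.

For a steady supply of fertile eggs:

1. Leave the sexes together for several nights, which gives slower pairs time and allows remating.
2. Provide about 10% sucrose or honey on a cotton wick, since fed females live longer and lay more.
3. Hold them at around 25 to 27°C and 50 to 70% humidity on your usual light cycle, and avoid stray light at night.
4. Line the cage with paper towel and change it daily once laying starts, so each batch hatches together.

Keep a small piece of each egg sheet in a closed cup as a hatch check. Fertile eggs show a dark head capsule shortly before hatching, at about three days, while infertile ones stay pale and eventually collapse. Take eggs from both early and late pairs to keep the colony's genetic base broad.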